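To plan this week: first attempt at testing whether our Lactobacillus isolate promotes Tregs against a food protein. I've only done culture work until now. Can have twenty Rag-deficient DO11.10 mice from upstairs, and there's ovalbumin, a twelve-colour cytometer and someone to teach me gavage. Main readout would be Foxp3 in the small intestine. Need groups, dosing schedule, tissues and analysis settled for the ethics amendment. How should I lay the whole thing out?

Use four groups of five: vehicle, isolate, ovalbumin, and both. This pilot will detect only large effects.

1. Balance age and sex, with two cages per group, housing treatments separately.
2. Gavage 10^9 CFU in 200 µl PBS, or PBS alone, daily for fourteen days.
3. Give ovalbumin groups 1% in drinking water for the final seven.
4. On day fifteen, collect small intestine without Peyer's patches, mesenteric nodes and spleen. Stagger starts so each harvest includes every group.
5. Stain for viability, CD45, CD4, KJ1-26, Foxp3, RORγt and Helios.
6. Analyse Foxp3 frequency and counts by two-way ANOVA, with both versus ovalbumin alone as the primary comparison.

Include practice animals in the amendment, because first gut digests often yield mostly dead cells. Even without ovalbumin, this line's gut Foxp3 frequency can exceed wild type, masking induction. This varies between labs, so check untreated littermates while practising. If it is high, put all groups on a purified casein diet, ideally from before weaning.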